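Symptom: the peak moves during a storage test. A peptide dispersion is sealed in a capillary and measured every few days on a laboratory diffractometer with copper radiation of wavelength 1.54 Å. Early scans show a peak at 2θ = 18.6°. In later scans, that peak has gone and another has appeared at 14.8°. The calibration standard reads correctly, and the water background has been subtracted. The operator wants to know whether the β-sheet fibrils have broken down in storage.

A diffraction peak depends on how the entire lattice is arranged, so β-sheet fibrils can keep their strand spacing and still lose the reflection associated with it. This is as true on a laboratory diffractometer as at a synchrotron.

Convert the angles using d = λ/(2 sin θ), with θ equal to half the displayed angle. The early peak is about 4.8 Å and the later one about 6.0 Å. Logging this as sheet breakdown would be premature. Assemblies can repack on standing, and the later spacing may be the distance between stacked sheets, even though 8–12 Å is more typical.

Age a trifluoroacetate-free preparation in D₂O, and measure both diffraction and amide I infrared on it once the new peak appears. Keep concentration, acidity and counterion the same throughout. A fresh sample cannot answer the question. Check the aged material for fibrils by cryo-electron microscopy and small-angle scattering.

If fibrils and a strong, narrow band near 1620 cm⁻¹ persist, report repacked β-sheets. If the band has gone, investigate other conformations. Offer stacking only as a possibility, since it is inferred from few peptide families and needs checking on aligned fibrils.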